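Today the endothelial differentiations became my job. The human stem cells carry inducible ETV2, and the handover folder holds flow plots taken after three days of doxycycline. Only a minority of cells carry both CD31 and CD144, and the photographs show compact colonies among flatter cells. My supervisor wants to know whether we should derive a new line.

It would be easy to blame transgene silencing, but a sound line can convert badly in the wrong medium. Those colonies tell me only that conversion is incomplete. I need to read the induction recipe first, looking for LaSR and for insulin hidden in Advanced DMEM/F12, ITS, N-2 or B-27. Insulin is enough to depress purity, whereas bare DMEM/F12 can give better than nine endothelial cells in ten.

For my rerun, I will seed 100,000–300,000 cells/cm² so the wells are almost full the next day. Then I will feed just DMEM/F12 and 1 µg/mL doxycycline until day 3. Falling counts must not tempt me to enrich it. Expansion can wait until the cells are replated on collagen IV, where they get human endothelial serum-free medium plus 2% B-27 and 20 ng/mL FGF2.

Experience elsewhere is mixed, so I will run the inherited medium at the same density and stain both. If both remain poor, I will look into copy number and silencing.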